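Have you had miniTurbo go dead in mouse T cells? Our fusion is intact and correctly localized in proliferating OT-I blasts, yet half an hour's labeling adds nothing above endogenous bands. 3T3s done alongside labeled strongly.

I have no bench experience of my own, but I'd suspect too little enzyme or biotin for that pulse before a dead enzyme. Blasts can express much less fusion than 3T3s, and miniTurbo is less active than TurboID. Run equal protein from both on one anti-tag blot. If the blasts are far lower, sort brighter cells, label two to three days after transduction, and use an MSCV vector if you aren't already.

Test biotin dose and time alongside. Expanded human T cells can need up to 500 µM and hours of labeling with UltraID, possibly because their carboxylases compete for biotin. That may not hold for miniTurbo in mouse cells, so titrate. Put blasts in fresh, warm medium at one million per mL and compare 50 and 500 µM biotin for 30 minutes, two hours, four hours and overnight, with matched solvent, untransduced controls and a viability check. Improvement with dose suggests biotin supply is limiting. Watch for a band at the fusion's size, since self-labeling usually shows first.

If that stays blank, incubate mild, EDTA-free lysates of both cell types with 50 µM biotin, 2 mM ATP and 5 mM magnesium chloride for an hour at 37°C. Comparable self-labeling per amount of fusion means the enzyme works and the limitation lies in the intact cell. If only the 3T3 lysate labels, or longer pulses remain too weak, move to TurboID. Include a control without added biotin when you do, because TurboID can label using the biotin already in RPMI.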